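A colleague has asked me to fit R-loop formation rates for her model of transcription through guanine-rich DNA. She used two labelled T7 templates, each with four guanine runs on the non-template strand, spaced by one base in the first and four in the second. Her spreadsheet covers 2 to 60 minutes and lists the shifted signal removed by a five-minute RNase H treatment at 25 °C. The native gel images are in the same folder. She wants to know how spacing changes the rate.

Before fitting, I need to think about what those numbers represent. They measure digestible R-loop, while her model needs all of it. These displaced strands can form G-quadruplexes, and the faster shifted species, an R-loop containing a DNA quadruplex, can partly survive so mild a treatment. Survival should be greatest with one-base loops. That species also appears first, so the missing share changes over time. I could get both the curve shapes and the order of the rates wrong.

The main job is therefore to rebuild the spreadsheet from the undigested lanes.

1. I'll confirm that she quenched without heat in about 10 mM EDTA and 0.08% SDS, since bound polymerase moves some of the faster band upward. I also need the bands resolved on 10% native gels at 4 °C and imaged by direct dye excitation.
2. At every time point, I'll calculate 100 × (faster + slower band) / total lane DNA, keeping the individual bands as well.
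3. I'll request two reactions with GTP replaced. Using 1 mM ITP plus 4 mM GMP should prevent both bands, while 7-deaza-GTP plus GMP should prevent only the slower.
4. We need a quadruplex-only reference, cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Anything running with it or persisting with ITP stays out pending further evidence. These assignments are indirect, so conflicting controls call for labelled RNA.
5. Resistance gets its own column, calculated as the faster band's digested lane fraction over its undigested fraction.
6. Other labs do not consistently find this protection, so I'll ask for digestion time courses at 25 °C and 37 °C beside the reference.

Then I'll fit the verified totals against transcription time and compare initial slopes, showing her both species so that she can see what contributes to each rate.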